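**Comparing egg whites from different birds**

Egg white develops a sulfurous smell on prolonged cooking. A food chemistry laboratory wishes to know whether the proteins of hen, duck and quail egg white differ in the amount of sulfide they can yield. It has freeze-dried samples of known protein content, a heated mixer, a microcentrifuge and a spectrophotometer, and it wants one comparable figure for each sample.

Hot alkali releases sulfide from protein without any reducing agent. Although it is tempting to supply ascorbate, doing so markedly lowers the yield in NaOH at 80 °C, by a mechanism that is not established. The digest should contain only sample, alkali, detergent and zinc.

Dissolve about 0.5 mg protein in 50 µL, never exceeding 1.25 mg. Add 100 µL of 0.4 M trisodium phosphate. NaOH is more erratic, while potassium phosphate loses about a third of the yield and precipitates the detergent. Add 50 µL of 0.5 M SDS to hold protein in solution, followed by 15 µL of 10% zinc acetate. Zinc must precede heating, or only about a fifth of the signal survives. Shake the capped tubes at 95 °C for 45 minutes, confirming with a time course that egg white has reached its plateau.

Centrifuge at 8,000 g for 2.5 minutes and wash the pellet three times with phosphate-buffered saline. Add 200 µL water and 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl. Allow 30 minutes for methylene blue to form. To lower the background, add 50 mg NaCl, 500 µL acetonitrile and 21 µL of 5 M NaOH, then evaporate the upper phase and redissolve it in 25 mM HCl.

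Read at 663 nm against blanks and sulfide standards carried through every step. Nanomoles of sulfide divided by milligrams of protein gives µmol/g. Serum albumin should give around 270 µmol/g, and a cysteine-free protein less than 5. Spike serum albumin into each kind of egg white to check recovery.

Pretreating parallel samples with 50 mM TCEP or sulfite for 30 minutes at 37 °C should remove most of the signal. This does not demonstrate polysulfides, because both reagents also cleave disulfides, which themselves yield sulfide in hot alkali. Report the comparison as alkali-labile sulfur. Absolute polysulfide content requires an independent technique, such as mass spectrometry.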